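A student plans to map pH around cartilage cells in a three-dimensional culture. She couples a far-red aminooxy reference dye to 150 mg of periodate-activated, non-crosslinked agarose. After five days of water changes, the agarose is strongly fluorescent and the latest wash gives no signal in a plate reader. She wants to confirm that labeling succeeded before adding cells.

**1. Do her observations show that the dye is attached?**

No. Agarose can release dye so slowly that washes read blank while much of the signal remains unbound, even after weeks. Periodate activates only chain ends, so attached dye is scarce and small residues matter.

**2. How should she clean the polymer?**

Working away from light, she should rinse it with water, acetone and DMSO, then dissolve it completely in 20 mL DMSO, allowing about 90 minutes. She adds acetone until precipitation ends, filters, rinses with acetone and soaks the solid overnight in 200 mL acetone. After water and acetone rinses, she air-dries it for two days. Brief acetone rinses alone are insufficient.

**3. What would show that it is ready?**

She should recast a 1.5% gel and measure fluorescence recovery after photobleaching in several 10 µm spots for about 500 seconds, extending one run to 1–2 hours. Intensity regained at the plateau, divided by intensity lost on bleaching, estimates the mobile fraction. It should be indistinguishable from zero, while a reserved water-washed sample should show recovery.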